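A protein built from six subunits can leave a sizing column just when a four-subunit version is due. Such columns respond to shape as well as mass, so a compact assembly passes for a lighter one. A single measurement can fit several molecules, and we tend to pick the one we expected.

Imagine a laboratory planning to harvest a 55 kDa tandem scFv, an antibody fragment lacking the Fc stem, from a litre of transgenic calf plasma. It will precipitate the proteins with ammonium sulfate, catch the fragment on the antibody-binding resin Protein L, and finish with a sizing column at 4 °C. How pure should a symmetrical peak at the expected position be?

Once again, an exit time is being asked to establish identity, and it cannot separate lookalikes. The peak may well be less pure than it appears, although here the impostor is another protein altogether, so weighing the fragment more carefully would not remove it.

Catalogues say that Protein L ignores cattle antibodies. In practice it can bring along their IgG, probably because plasma holds so much, together with albumin attached to the product. It also collects antibody kappa chains, in a roughly 50 kDa form that shadows the fragment through sizing.

The missing stem offers help. Pass the neutralised eluate over Protein G, which grips IgG, and keep what runs through. Then size it, discarding the early, albumin-bearing shoulder. Because kappa chains may persist, inspect each fraction on silver-stained gels before pooling. Breaking disulfide bonds should send kappa pairs to 25 kDa and leave the product near 55.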